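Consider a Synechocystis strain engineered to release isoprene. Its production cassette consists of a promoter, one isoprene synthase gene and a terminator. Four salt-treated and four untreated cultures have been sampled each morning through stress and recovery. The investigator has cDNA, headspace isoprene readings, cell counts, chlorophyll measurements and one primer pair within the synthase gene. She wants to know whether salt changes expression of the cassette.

Most people would first run qPCR with the existing primer pair and compare treated cultures with controls. Here that is the right choice. A lone target can mislead when it stands in for several genes of an operon, whose RNA levels may move in different directions. This cassette contains one gene, so the assay already covers everything the question concerns.

Begin by checking the assay. Use a dilution series to confirm near-perfect amplification efficiency, and a melt curve to check for a single product. Include controls without template and without reverse transcriptase. Choose two or more reference genes and verify that they remain stable under salt.

Next, run all the sampling days, distributing treated and untreated samples evenly across plates. Average the technical replicates, since the independent unit is the culture. For each sample, calculate ΔCq as synthase Cq minus mean reference Cq. For each day, subtract the mean treated ΔCq from the mean untreated ΔCq to obtain the log2 fold change. A value of 1 means a doubling, and a value of −1 means a halving.

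Fit ΔCq against treatment, day and their interaction, with a random effect for culture to account for repeated sampling. Plot the daily estimates with confidence intervals. Beside them, plot isoprene production per cell and chlorophyll per cell, the latter as an indicator of stress. Allow for physiology to follow transcript changes after a delay.

Finally, report the direction, size and timing of any response as the response of the cassette. Conclude that salt has no meaningful effect only if the intervals exclude a change of a size chosen beforehand. Isoprene output may shift even when the transcript does not, because it also depends on precursor supply and enzyme activity. That would raise a separate question, while the expression result would stand as measured.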